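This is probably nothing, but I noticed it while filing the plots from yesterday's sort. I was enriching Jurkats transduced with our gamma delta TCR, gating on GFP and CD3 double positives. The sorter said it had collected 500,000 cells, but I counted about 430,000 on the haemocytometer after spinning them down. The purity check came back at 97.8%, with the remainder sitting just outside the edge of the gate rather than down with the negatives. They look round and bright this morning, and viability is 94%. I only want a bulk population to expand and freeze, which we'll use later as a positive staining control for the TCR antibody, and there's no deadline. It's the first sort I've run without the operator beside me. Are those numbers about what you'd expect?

Yes, those numbers are what you'd expect from a good sort. Recovering 86% is normal, since sorter counts run a little high and some cells are lost in the spin. The 2.2% just outside the gate are almost certainly positives that read slightly differently on the second pass, and 94% viability is healthy. There's no need to re-sort.

1. Expand them in your usual medium, keeping them between about 0.2 and 1 million per ml.
2. Before freezing, check GFP and stain with the TCR antibody alongside untransduced cells, saving the plots as your reference.
3. Freeze around ten early vials at 5 million cells each in 90% FBS with 10% DMSO, then move them to liquid nitrogen.

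Freeze some untransduced Jurkats too, so you have a matching negative control.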